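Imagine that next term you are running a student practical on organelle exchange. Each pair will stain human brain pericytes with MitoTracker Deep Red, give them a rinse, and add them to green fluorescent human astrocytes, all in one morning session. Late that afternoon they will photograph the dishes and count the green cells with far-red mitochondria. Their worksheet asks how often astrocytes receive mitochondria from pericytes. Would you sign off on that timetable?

You should change it first. Pericytes stained that recently share dye passively with astrocytes, and your students would count that as donated mitochondria. What the timetable lacks is time between staining and mixing. Give those pericytes about 24 hours of washout and the passive staining all but disappears, while their own mitochondria stay labeled.

So spread the practical over two days. On the first morning, have the class stain the pericytes, wash them well and put them away in dye-free medium. On the second, have them wash the cells again and add them to the astrocytes.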